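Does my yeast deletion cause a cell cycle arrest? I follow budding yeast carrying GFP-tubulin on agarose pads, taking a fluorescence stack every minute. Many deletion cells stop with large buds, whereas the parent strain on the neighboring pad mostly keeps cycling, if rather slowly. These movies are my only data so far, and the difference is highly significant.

You cannot tell yet. The deletion may make cells more vulnerable to filming, so identical exposure could arrest one strain while merely slowing the other. Significance cannot rule that out, and your sluggish parent already hints at stress.

Split both cultures between filmed pads and pads kept dark in an incubator. After the same interval, count the cells per microcolony in all four groups. Credit the deletion alone only with the shortfall that remains without filming. Until you have that comparison, describe an arrest under imaging that may reflect heightened sensitivity.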